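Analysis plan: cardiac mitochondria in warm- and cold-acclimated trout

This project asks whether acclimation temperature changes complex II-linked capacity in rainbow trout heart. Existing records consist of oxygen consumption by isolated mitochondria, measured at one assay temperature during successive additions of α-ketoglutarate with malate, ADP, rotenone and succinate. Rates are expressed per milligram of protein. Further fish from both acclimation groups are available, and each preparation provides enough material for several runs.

Records like these arise when two respiratory pathways are measured in one chamber, on the assumption that rotenone makes the first substrates irrelevant. Those substrates can still matter. Through aspartate aminotransferase, α-ketoglutarate favours formation of oxaloacetate, a complex II inhibitor, whereas glutamate consumes it. This is the probable reason that α-ketoglutarate can substantially lower succinate rates and obscure group differences. Evidence is limited to mouse brain, so we will measure the effect in trout.

1. The primary comparison will use new runs containing 10 mM glutamate and 2 mM malate, without α-ketoglutarate. We will record complex I-linked respiration after adding 2 mM ADP and 10 mM pyruvate.
2. We will add about 1.5 µM rotenone and then 10 mM succinate, with doses verified by titration. This plateau is the primary outcome. Atractyloside will then give the non-phosphorylating rate.
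3. Each preparation will also undergo a matched α-ketoglutarate run. Suppression will be calculated as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and we will test whether the acclimation effect depends on the starting substrate. No fixed correction will be applied, because suppression may differ between groups.
4. A second glutamate protocol, with succinate preceding rotenone, will serve as confirmation.
5. Absolute rates will accompany respiratory control ratios, which can stay constant when both component rates fall. We will also measure complex IV. A succinct pattern will define a succinate-specific deficit: unchanged complex I-linked and complex IV rates, with a higher ratio of complex I-linked to complex II-linked respiration. Attribution to succinate dehydrogenase will require a direct assay.

Existing records will be described as succinate-supported respiration in the presence of α-ketoglutarate, malate and rotenone, with possible masking acknowledged. We will conclude that capacity is similar only if the glutamate runs support it.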